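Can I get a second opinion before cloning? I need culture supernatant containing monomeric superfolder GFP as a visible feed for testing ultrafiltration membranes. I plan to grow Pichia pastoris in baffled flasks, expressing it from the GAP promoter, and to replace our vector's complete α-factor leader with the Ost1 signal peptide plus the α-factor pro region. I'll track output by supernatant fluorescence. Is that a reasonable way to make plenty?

Yes. I would question that leader if you were making this GFP in wild-type Saccharomyces cerevisiae. There, it secretes less than Ost1 by itself, and a greater fraction ends up in the vacuole. But you are working in Pichia, where your leader leaves little of this GFP inside the cells and delivers more to the medium than the one it replaces. Ost1 by itself also works well, but you have no need to switch or to alter vacuolar sorting.

Make the swap, verify the construct, and select three or four single-copy integrants. Since groups have had mixed outcomes with secretion leaders, include single-copy clones with the old leader and with Ost1 alone in your first small cultures. Harvest them together and read the cleared supernatants at the same pH, subtracting a blank from untransformed cells. Then run one anti-GFP blot of pellets and supernatants to see that the product is mostly outside and has the expected size.

Go ahead with Ost1 plus the pro region, and use your best verified clone to make the membrane feed.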